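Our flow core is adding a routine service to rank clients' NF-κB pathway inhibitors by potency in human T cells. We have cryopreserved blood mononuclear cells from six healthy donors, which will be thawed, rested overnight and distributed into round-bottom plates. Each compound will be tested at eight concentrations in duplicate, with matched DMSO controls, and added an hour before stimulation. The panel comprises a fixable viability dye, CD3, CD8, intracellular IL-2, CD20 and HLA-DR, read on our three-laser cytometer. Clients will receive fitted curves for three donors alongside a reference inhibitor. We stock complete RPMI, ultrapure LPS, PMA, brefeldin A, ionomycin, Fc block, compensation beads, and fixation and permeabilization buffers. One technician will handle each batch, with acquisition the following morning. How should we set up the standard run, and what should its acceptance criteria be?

We need a stimulus that reaches NF-κB in T cells themselves. Ultrapure LPS would act mainly on monocytes and yield essentially no IL-2, whereas PMA with ionomycin should induce it strongly. That IL-2 would escape into the medium unless brefeldin A holds it inside. PMA drives CD4 off the surface, but we can gate CD3-positive, CD8-negative cells instead, and overnight storage should be harmless once cells are fixed, washed and kept cold and dark.

The compounds can bind serum or plastic, so potency will be specific to our conditions, though comparable with consistent materials. They could also kill cells, which our viability dye should largely reveal. The risk we cannot gate away is that IL-2 also needs NFAT, AP-1 and protein synthesis. A calcineurin inhibitor would look excellent, while an inhibitor acting upstream of protein kinase C could look inactive. That limits what we can claim, but still permits a useful functional ranking.

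We will plate 200,000 rested cells per well, pretreat for an hour at 0.1% DMSO, then stimulate for five hours with 25 ng/mL PMA, 1 µg/mL ionomycin and 5 µg/mL brefeldin A, leaving compound present. Each plate carries unstimulated wells, stimulated vehicle wells and the reference curve. After viability staining, Fc block and surface staining, we fix, permeabilize and stain IL-2. As starting criteria, we will require 80% viability after resting, 5,000 live T cells per well, IL-2 positivity below 1% unstimulated and above 20% stimulated, duplicates within ten percentage points of normalized response, and a reference IC50 within threefold of its running geometric mean. Concentrations reducing viability below 80% of vehicle are excluded, and curves lacking a defined midpoint are reported as limits. Clients receive three passing donor curves, labelled as inhibition of PMA/ionomycin-induced IL-2, which does not by itself establish NF-κB selectivity.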